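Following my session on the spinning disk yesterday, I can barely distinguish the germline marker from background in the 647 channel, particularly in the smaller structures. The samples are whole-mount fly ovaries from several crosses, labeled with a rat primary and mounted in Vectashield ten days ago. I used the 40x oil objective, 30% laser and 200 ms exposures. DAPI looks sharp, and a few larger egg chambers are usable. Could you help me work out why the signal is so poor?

My best bet is the Vectashield, if your secondary is Alexa Fluor 647 or Cy5. It can quench these dyes while leaving DAPI bright. In order, I'd consider:

1. The mountant has dimmed the dye. Float off one coverslip, wash well in PBS and remount in ProLong or glycerol with n-propyl gallate. Recovery may be partial, so for new samples change the mountant or use an Alexa 568 secondary.
2. The exposure is too low, since far-red often needs more on a spinning disk. Try 70 to 100% laser, 500 to 1000 ms and 2x2 binning, and check the emission filter.
3. The staining is weak. Good signal only at the surface suggests poor penetration, so tease the ovaries open, use 0.3% Triton and incubate the primary for one or two nights at 4°C. If it's uniformly dim, try more primary and fresh anti-rat secondary.

The quickest test is to image a control ovary at the higher settings alongside a known good far-red slide. If both are dim, suspect the microscope. If only yours is, remount it, and restain if that doesn't help.

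If any of your crosses could lose germline, the small structures may really be empty. Look for nurse cell nuclei by DAPI, and only score negatives once control germaria are clearly positive. If you're using the DSHB rat anti-Vasa on melanogaster/simulans hybrids, bright controls aren't enough. It misses simulans Vasa, which may be the only form detectable in their germaria and youngest chambers, so check by co-staining with an anti-Vasa that recognizes both species.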